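Dear colleague,

People who study tumour invasion tend to trust that a gelatin coating which survives control cells will survive treated ones. However, lowering one kinase can make brain tumour cells tear it away, probably through stronger traction. The gaps are then credited to digestive enzymes.

Pharmacologists meet something similar with microneedles pressed into skin. Once liquid drug is added, an array under a loose weight may rise out and deliver nothing, making the drug seem unable to penetrate. In each case, a grip adequate for setting up gives way during the experiment. This brings me to your proposal.

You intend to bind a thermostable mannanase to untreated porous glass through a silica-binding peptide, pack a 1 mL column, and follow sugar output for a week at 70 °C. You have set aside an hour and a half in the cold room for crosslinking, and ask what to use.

Your enzyme is the coating, and a week of flow will test its grip. If it creeps off the glass, output will sink and you may blame denaturation. Neither microscope nor clamp will help here, so you must link the proteins together and look for escapees by their activity.

On zeolite, brief cold crosslinking can need about 10% glutaraldehyde, while the familiar 0.5% leaves roughly half the enzyme elutable. Your glass also lacks amines, so I suspect a similar requirement, though I cannot promise it.

Try 0.5%, 3% and 10% on small portions. Wash them, then give each three five-minute rinses in 1 M betaine, pH 6, including an untreated portion that should release its enzyme. Assay both liquid and glass, and pack your column using the weakest treatment that prevents elution and preserves activity.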